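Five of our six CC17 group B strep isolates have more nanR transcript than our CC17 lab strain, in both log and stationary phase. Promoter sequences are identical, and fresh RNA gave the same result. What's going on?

My best bet is that your lab strain and the sixth isolate lack SagCOH1II, and the five show normal CC17 expression. Most CC17 isolates carry this mobile restriction-modification system, which methylates a GGNCC site just upstream of nanR and raises transcription without changing the sequence. It also destroys incoming DNA, so be especially suspicious if your strain transforms easily or is BM110, which lacks it.

Screen all seven by PCR, with COH1 as a positive control, and digest their genomic DNA with Cfr13I. The five should resist cutting, while both low strains should be cut.

If carriage doesn't track expression, compare the genomes for variants separating the five from the lab strain, including insertion sequences and deletions that SNP calling misses. Start with the whole nan region, including nanR itself, then sugar uptake genes, ccpA and covRS. Unusual pigment or hemolysis is a quick hint of altered CovRS.

Another possibility is normalization, since fresh RNA would reproduce a reference gene difference or primer mismatch. Check the primer sites and use two validated references, with gyrA and recA as candidates.

For the next run, grow everything in one batch of medium, add your oldest lab stock and COH1, and measure a nan catabolic gene too, with and without sialic acid. If the old stock is high, your working stock has drifted and should be replaced. If the catabolic gene also shifts, the difference extends to the pathway.

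Confirm any candidate by deletion, allele repair or complementation. If none emerges, RNA-seq will show whether the effect is local or global. Meanwhile, avoid describing the five as overexpressers.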